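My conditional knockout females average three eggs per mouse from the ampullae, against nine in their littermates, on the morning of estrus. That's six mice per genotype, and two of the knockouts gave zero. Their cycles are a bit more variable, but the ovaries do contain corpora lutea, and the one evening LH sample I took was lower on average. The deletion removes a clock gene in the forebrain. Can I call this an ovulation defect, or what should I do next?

Not yet. You can report fewer oocytes recovered from the ampullae on the morning of estrus. A blunted or mistimed LH surge is the best bet with a forebrain clock deletion, but early or late ovulation or misjudged staging could give the same counts. One LH sample cannot separate a small surge from a shifted one, and corpora lutea persist from earlier cycles.

I would smear daily for two to three weeks while habituating the mice to handling. On proestrus, take a few microliters of tail blood hourly, from about four hours before lights-off to four hours after, for an ultrasensitive LH ELISA. Use dim red light, and widen the window if no peak appears. Aim for eight to ten mice per genotype.

Next morning, count eggs from those same females, keeping zeros in the analysis. Open the ampullae, then tease open the rest of each oviduct and record egg position. Eggs move on with time, so any further down suggest early ovulation, which an earlier collection can confirm. Serially section the ovaries, starting with any you already have. Large unruptured follicles with few fresh corpora lutea support failed or delayed ovulation, which a later collection will distinguish. Normal numbers of fresh corpora lutea suggest missed eggs, while few large follicles suggest poor follicle development.

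If counts stay low, give another group 5 IU hCG on proestrus afternoon. Rescue points to an inadequate LH signal, and a normal LH response to GnRH then places the problem above the pituitary. Include Cre-only controls, since some drivers affect fertility themselves.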